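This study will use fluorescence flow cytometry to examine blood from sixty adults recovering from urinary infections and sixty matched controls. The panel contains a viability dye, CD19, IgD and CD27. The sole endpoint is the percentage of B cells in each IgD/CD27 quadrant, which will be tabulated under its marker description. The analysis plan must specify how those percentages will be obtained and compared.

Quadrant frequencies arise from counting cells whose bound antibodies give signals above or below set thresholds. They measure surface phenotype directly.

Difficulty begins when IgD+ CD27− is taken to mean antigen-inexperienced. In computationally gated blood CITE-seq, that quadrant can contain a sizeable memory component that may vary with disease. Laboratories report differing results, and fluorescence-sorted fractions appear much purer. A claim about intrinsic properties of naïve cells would thus call for a local check of receptor mutations, which repeated marker analysis cannot replace.

The present endpoint makes no claim about antigen experience. Any cell displaying the stated markers belongs in the count, whatever its history. Receptor sequencing is unnecessary, and further CD20, CD21 or CD24 restrictions would remove cells that should be counted.

We will gate live, single CD19+ cells and confirm that IgD+ CD27+ events resolve against a CD27 fluorescence-minus-one control. Each quadrant count will be divided by the donor's total B cell count. We will compare these conventional frequencies within matched pairs and report differences, with confidence intervals, by marker name.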